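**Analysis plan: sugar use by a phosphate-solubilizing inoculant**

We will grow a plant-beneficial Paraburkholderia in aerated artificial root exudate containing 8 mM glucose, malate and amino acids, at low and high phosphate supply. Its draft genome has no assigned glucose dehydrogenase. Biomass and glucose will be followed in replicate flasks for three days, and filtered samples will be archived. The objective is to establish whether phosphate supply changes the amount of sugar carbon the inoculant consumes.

Consumption should be calculated from the combined pool of glucose and its oxidation products. We define S as glucose + gluconate + 2-ketogluconate in mM, and the primary outcome as 6 × [S(0) − S(t)] mmol carbon/L.

The draft genome does not justify omitting gluconate. Related Burkholderia lacking the same annotation can convert most of their glucose to this acid and leave it in the medium until glucose is scarce. A phosphate effect on oxidation could therefore be mistaken for an effect on uptake. The extent varies even between colony variants and is unknown for our organism, so we will assume no fixed fraction.

All three compounds will be quantified by proton NMR against an internal standard, beginning with sterile medium. Extra samples will bracket glucose depletion in each treatment. We will plot the compounds and S alongside biomass, compare treatments against between-flask variation and date exhaustion from S. Malate and amino acid losses will be included when checking that growth is plausible.

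Glucose loss will stand in for uptake only if both oxidation products prove negligible across the time course.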